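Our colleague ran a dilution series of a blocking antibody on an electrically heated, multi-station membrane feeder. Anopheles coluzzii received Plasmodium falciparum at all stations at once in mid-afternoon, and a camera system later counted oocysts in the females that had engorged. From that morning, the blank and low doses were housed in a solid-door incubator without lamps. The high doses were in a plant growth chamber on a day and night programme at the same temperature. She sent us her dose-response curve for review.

Her doses differ in lighting as well as antibody. Darkness from a few hours before the meal until the following morning increases both the proportion infected and the oocyst count. Her blank and low doses had that advantage and her high doses did not, so the curve could fall even with a useless antibody. A common feeding time and selection of engorged females cannot be trusted to fix this, because the effect persists with similar meal sizes. Nor can a chamber term rescue the curve, since no dose appears in both chambers.

We recommended a repeat, with the first two steps mattering most.

1. Treat all cups alike. Keep them dark for three hours before the feed, cover every station's cup with foil, and hold them in opaque containers for about 18 hours. Then return all of them to a 12:12 cycle.
2. If both chambers are needed for the dark period, put the blank and every dose in each, in identical enclosures. Check temperature and humidity inside these.
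3. Measure the lighting effect locally. Across several feeds, divide each cohort and culture between dark and lit cups in one lamp-equipped incubator, and compare meal sizes in a subsample.
4. Fit a binomial model for prevalence and a negative binomial model for counts, adding zero inflation if needed. Make dose fixed, along with lighting where it was deliberately varied. Make feed and cup random, and inspect each feed separately.
5. Look for blanks with at least 50% prevalence and five oocysts per midgut. Report these values with 100 × (1 − treated/control) at each dose. Do this for both outcomes, because prevalence saturates as intensity rises.

The local check is worthwhile because the evidence covers just one laboratory, colony and parasite strain. The mechanism is unknown, as is which part of the dark period matters most, so she should standardise all of it.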